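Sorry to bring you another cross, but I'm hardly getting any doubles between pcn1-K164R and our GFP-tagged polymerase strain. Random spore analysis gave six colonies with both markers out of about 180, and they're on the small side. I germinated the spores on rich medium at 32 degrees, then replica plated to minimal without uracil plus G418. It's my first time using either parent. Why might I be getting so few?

My best bet is that the double mutant is sick, given the small colonies. Two unlinked markers should give about 45 doubles out of 180. Polymerase tags can mildly impair function, and K164R both blocks modification and probably weakens PCNA itself, but your selection could also explain the result.

1. The interaction may be real. Look for elongated cells in both parents and the doubles. Germinating at 25°C and waiting six or seven days may recover more.

2. The plates may be misleading you. G418 selects poorly in ammonium-based minimal medium, and unnoticed leu1, ade6 or his alleles would remove good doubles. Score G418 on YES at 100 µg/ml and uracil prototrophy separately, on minimal containing all other supplements. Missing adenine and leucine alone could explain much of the shortfall.

3. The loci may be linked. Check their positions in PomBase. Linkage makes the class with neither marker equally rare, though it would not explain small colonies. The fix is to screen more spores.

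4. A parent may not be as described, or vegetative cells may have survived. Confirm both genotypes and which marker follows each allele, and inspect the spores after glusulase treatment. An excess of one parental class suggests carryover.

The quickest test is to replica your master plates again, scoring each marker separately with both parents as controls, and count all four classes. If doubles rise to a quarter, it was the medium. If only doubles remain scarce, dissect about 20 tetrads at 25°C and see whether the predicted doubles die or form microcolonies.

Meanwhile, streak out and freeze your six, checking the tag by PCR and K164R by sequencing. Include phloxine B plates to spot diploids, which stain darker and can carry both markers. Compare several verified haploids, since survivors may have suppressors. If they are all sick, try a longer linker, the other terminus or a different subunit for the tag.

Evidence that K164R weakens PCNA itself is mixed, so if the sickness is real, check by crossing the tag to rad18Δ (rhp18, the ubiquitin ligase) and pli1Δ (the SUMO ligase). If both combinations grow well, suspect the substitution rather than lost modification, and use rad18Δ to remove ubiquitylation.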